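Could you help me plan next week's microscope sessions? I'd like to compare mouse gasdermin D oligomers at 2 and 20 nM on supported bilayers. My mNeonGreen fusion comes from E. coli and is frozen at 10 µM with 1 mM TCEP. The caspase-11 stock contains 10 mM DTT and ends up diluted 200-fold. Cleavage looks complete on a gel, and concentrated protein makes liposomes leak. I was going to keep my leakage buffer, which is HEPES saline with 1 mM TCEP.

The most important change is to take out the TCEP. At 2 nM gasdermin, 1 mM TCEP, DTT or 2-mercaptoethanol can cost you much of your membrane-bound signal, even when concentrated protein causes leakage in the same buffer.

Start by making neutral HEPES saline with no reductant, then divide each stock's reductant concentration by its dilution factor. Your fusion contributes 0.2 µM TCEP at 2 nM and 2 µM at 20 nM, while the caspase contributes 50 µM DTT. No harmless level is known, so exchange the stocks, especially the caspase, and titrate anything unavoidable.

Next, find out what state your cysteines are in. Even bacterial preparations can carry an acyl chain, chiefly on Cys192. Treat an aliquot with N-ethylmaleimide to block free thiols, break thioesters with hydroxylamine, capture the freed thiols and immunoblot. Process C192A and an aliquot without hydroxylamine alongside. This tests acylation, although it won't tell you how reductants act.

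On imaging day, give cleaved protein an hour at each concentration with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2. You need the anionic lipid even if the protein is acylated. Then make the bilayers. If fields are crowded, dilute after the incubation, since doing it earlier changes the sizes you are measuring.

At both concentrations, include uncleaved protein and a sample with 1 mM TCEP added back. Your first analysis should be spots per area, corrected for dilution. I expect both controls to be sparser at 2 nM, but other groups' experience is mixed, so measure this in your preparation. Failed assemblies may simply disappear during washing.

Finally, fit brightness with Gaussians at integer multiples of monomeric mNeonGreen and correct for its nonfluorescent fraction. Expect chiefly dimers and trimers at 2 nM and larger species at 20 nM. Keep your leakage assay too, since plentiful spots do not prove that pores work.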